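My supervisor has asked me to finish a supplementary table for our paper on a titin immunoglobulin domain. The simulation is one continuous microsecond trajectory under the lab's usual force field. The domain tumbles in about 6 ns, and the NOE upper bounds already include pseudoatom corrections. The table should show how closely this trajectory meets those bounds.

Is there anything to combine first? With replicates, I would pool before scoring, because separate runs can each violate bounds that they satisfy together. Here one trajectory is the entire ensemble, and I'm ranking no force fields, so direct scoring is right.

The run far outlasts tumbling, so I'll calculate R = [mean(distance^−6)]^(−1/6) over the equilibrated frames and take max(0, R − bound), using the bounds as supplied. I'll tabulate the mean across all restraints and list the largest violations, giving their assignments the usual check.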